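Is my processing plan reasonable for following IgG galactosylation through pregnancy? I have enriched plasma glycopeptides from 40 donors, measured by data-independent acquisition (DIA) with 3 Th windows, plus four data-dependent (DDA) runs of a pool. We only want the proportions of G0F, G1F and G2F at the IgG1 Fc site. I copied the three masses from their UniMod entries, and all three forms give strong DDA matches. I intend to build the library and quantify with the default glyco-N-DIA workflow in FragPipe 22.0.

Yes, go ahead with the default workflow. Its library becomes incomplete when a project needs glycans without UniMod identifiers, since those are removed during export. Broad discovery then benefits from searching the DIA spectra directly. Your three targets all have UniMod entries, so that restriction takes nothing from your measurement.

Search the four pooled runs at a 1% false discovery rate, generate the library and quantify the donor files against it. As in any targeted analysis, review the peak boundaries and make sure the fragments coelute. These glycoforms elute close together and share oxonium ions, so look at the precursor isotope patterns and peptide-containing Y ions when confirming each peak.

Use a consistent set of charge states and fragments across donors. Within each sample, divide each form's signal by the sum of all three, then compare those proportions across stages of pregnancy. Describe them as relative signals among the three measured IgG1 forms. You have no need for a second search engine or a modified library builder.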